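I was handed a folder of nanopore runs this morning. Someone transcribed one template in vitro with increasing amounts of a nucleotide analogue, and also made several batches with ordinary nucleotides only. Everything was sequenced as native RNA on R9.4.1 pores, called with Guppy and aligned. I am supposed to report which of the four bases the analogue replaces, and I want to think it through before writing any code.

Ordinarily I would total mismatches by reference base and pick the steepest climb, but here that can be U even for a cytidine analogue. U is already the shakiest call, and extra errors collect there too, so removing an overall baseline won't rescue me.

I need each site's mismatch fraction minus its own average in the ordinary batches. I'll sort adequately covered sites by that difference, then see which base is overrepresented in the top 5% against the bottom 5% and the full template. This has had little validation, so I'll check that ordinary batches compared together show no enrichment.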